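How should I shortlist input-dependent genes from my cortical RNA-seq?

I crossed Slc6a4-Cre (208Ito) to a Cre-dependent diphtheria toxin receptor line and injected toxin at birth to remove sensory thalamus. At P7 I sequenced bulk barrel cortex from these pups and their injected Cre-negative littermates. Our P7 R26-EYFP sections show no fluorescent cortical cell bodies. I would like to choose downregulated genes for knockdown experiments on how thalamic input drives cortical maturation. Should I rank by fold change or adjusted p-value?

Best answer: Map your reporter at P0, cortex included, before you rank anything. This driver weakly labels layer 6 at birth, and the label is gone by P7 even though the recombination is permanent. A little receptor is enough to kill, so be prepared to have lost about half of the Tbr1-positive neurons there. Their transcripts would look downregulated under either ranking simply because the cells are missing.

I would work in this order.

1. In the P0 sections, list every population with labeled cell bodies, however dim. All are possible direct targets. Look at the raphe too, since losing serotonergic input could also alter cortical expression.

2. Dose another cohort and collect brains each day to P7, staining for dying cells and microglial accumulation. Deep-layer death can peak around P5 to P6 and be nearly over by P7, so clean staining at your sequencing age settles little.

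3. Count survivors in all layers in strips of fixed width. Express each as 100 × ablated count / count in injected Cre-negative littermates. Use layers that were unlabeled at birth, normally 2/3 and 5, as specificity controls.

4. Make the thalamic lesion without the driver, by electroporating the receptor into the thalamus at embryonic day 11.5 and giving toxin at birth. Measure your candidates in those cortices.

5. Electroporate the cortex at that same age to ablate layer 6 alone, dose at birth, and measure the candidates again.

Shortlist genes that fall in step 4 but not in step 5. Then check expression per cell by in situ hybridization, because thalamic loss itself reduces layer 4 numbers.

The size and timing above rest on limited evidence, so trust your own counts over them. Nobody knows why the label fades, and although direct killing is the likeliest cause of the layer 6 loss, lost thalamic connections may contribute.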